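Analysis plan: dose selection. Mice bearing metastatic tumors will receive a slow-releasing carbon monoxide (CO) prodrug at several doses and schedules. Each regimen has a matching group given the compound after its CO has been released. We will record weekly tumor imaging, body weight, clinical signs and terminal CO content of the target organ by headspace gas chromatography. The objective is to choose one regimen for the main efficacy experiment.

Untreated organs already contain substantial endogenous CO, and its variation between animals can hide the small, brief addition from an effective dose. Requiring an increase could reject a working regimen, so organ CO will be reported descriptively only.

Selection will rest on tumor response against each matched CO-depleted control. We will regress log imaging signal on day, treatment and their interaction, using generalized estimating equations clustered by mouse. The lowest tolerated dose will advance whose interaction has a 95% confidence interval wholly below zero and meets a prespecified minimum slowing of growth.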